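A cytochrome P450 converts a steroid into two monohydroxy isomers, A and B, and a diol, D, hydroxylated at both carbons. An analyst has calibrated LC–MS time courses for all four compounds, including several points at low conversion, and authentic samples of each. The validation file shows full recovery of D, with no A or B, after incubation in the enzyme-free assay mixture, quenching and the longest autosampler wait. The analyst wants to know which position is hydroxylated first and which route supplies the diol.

The measured amount of each isomer is what the enzyme makes, minus what it consumes, plus anything returned by decay of the diol. For steroid concentration S, with substrates well below saturation, this gives

dA/dt = k₁S − k₃A + f·k·D.

Here k is the diol's nonenzymatic decay constant, and f is the fraction of that decay yielding A. A matching equation holds for B.

The last term matters for labile products such as dihydroxyarginine, which can revert to monohydroxy forms that resemble intermediates. One then has to age and remeasure protein-free samples before assigning an order. In this case, D itself has passed through the assay and handling conditions intact. Thus k is effectively zero, no further aging is needed, and the ordinary equations apply:

dA/dt = k₁S − k₃A,

dB/dt = k₂S − k₄B,

dD/dt = k₃A + k₄B.

The procedure follows from them.

1. Convert peak areas to concentrations, and confirm that S + A + B + D remains constant, as this scheme requires.
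2. Fit the initial slopes of A and B. Near time zero, their consumption is negligible, so the slopes equal k₁S₀ and k₂S₀. The fraction of first hydroxylations giving A is therefore k₁/(k₁ + k₂). Using early points matters most, because an isomer may later be scarce simply because it is consumed quickly.
3. Incubate A and B separately at low concentration with the same amount of enzyme. Divide each initial rate of diol formation by the supplied concentration to obtain k₃ and k₄.
4. Check that the four constants reproduce the full time course.
5. Compare k₃∫A dt with k₄∫B dt, which are the amounts of diol made through each route.

Both isomers can be read as enzymatic products, and every step with a measurable rate gets a solid arrow.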